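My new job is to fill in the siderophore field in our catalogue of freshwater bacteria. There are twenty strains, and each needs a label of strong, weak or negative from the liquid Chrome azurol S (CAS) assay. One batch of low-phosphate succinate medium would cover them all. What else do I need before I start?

I need a second carbon source most of all. People will take my label as a property of the strain, yet a succinate culture only tells me what it makes on succinate. In soil genera such as Pseudomonas and Variovorax, titers depend on substrate, sometimes fivefold. That is reason to check these freshwater strains too. Glucose alone would just risk missing different producers.

I'll wash the precultures three times in saline and split each between 20 mM glucose and 30 mM succinate in M9-type medium without added iron. Phosphate will start at about 70 mM. Reducing it can cost Rhodococcus erythropolis B7g up to two-thirds of its output, and I shouldn't assume that mine are exempt.

I'll sample on days 3, 5 and 9 and handle phosphate interference by diluting supernatants and blanks fivefold in water, checking that diluted medium reads like water. From stable readings at 630 nm, I'll calculate (blank − sample)/blank, convert within the linear range of desferrioxamine B standards in matching diluted medium, and multiply by five.

Each label will rest on the strain's highest titer, and I will enter a negative only after trying a third substrate and CAS agar.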